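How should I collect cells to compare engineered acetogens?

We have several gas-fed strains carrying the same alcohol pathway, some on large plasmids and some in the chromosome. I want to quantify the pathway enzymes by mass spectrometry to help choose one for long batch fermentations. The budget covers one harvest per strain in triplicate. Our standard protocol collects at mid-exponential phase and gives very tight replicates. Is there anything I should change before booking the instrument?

Best answer: Change the harvest to early stationary phase. Exponential samples are reproducible, but they can come before the differences you care about. Expression from a plasmid can decline despite antibiotic selection while an integrated copy holds or rises, so an early tie can become a gap of around twofold. It is tempting to avoid those late changes as noise, yet they may be what separates good producers from poor ones.

Record density, pH and product in a pilot, then collect each strain as its own curve flattens and before density falls. Keep gas available, and use matching pH and antibiotic conditions. Compare enzyme amounts per microgram of soluble protein, summed for each operon and for the pathway.

Should money turn up for a second harvest, spend it on early exponential cells. Dividing late by early abundance then distinguishes fading expression from expression that started weak.

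Support for this timing is limited, and using it to rank one plasmid against another is an extrapolation. Check your ranking against final titers, and trust the titers in a conflict.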